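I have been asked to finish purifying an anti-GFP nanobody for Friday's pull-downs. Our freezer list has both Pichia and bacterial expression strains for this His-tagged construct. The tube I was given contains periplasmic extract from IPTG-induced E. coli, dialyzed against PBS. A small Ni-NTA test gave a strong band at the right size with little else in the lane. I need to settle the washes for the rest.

Would a clean lane hide anything here? It can when methanol-induced Pichia secretes the protein, because a yellow pigment from that culture may stay attached through salt and imidazole. That is when I would consider washing the loaded resin with 1% LDAO detergent. This batch came from E. coli, though, and has never been in Pichia medium. Adding detergent would only give me something else to clear. I will use my normal 20 mM imidazole wash, elute with 300 mM, exchange the buffer and confirm GFP binding.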